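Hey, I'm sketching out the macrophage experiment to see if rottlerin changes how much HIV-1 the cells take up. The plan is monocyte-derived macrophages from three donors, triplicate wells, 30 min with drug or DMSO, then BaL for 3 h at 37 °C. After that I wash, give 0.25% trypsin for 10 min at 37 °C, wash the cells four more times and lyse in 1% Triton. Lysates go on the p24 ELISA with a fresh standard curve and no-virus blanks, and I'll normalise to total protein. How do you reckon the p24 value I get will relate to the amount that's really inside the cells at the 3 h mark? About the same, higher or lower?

Let's start with what could push our number up, which is virus left on the outside. Ten minutes in warm 0.25% trypsin is a strong strip that cleaves the proteins holding virions on, and four washes remove what's released. Macrophages do have deep surface-connected pockets that can shelter some particles. But after three hours of active uptake, the survivors would have to rival the internal pool to distort our reading badly. A modest residue is likelier, mattering most if rottlerin blocks nearly all uptake.

What could pull it down? Cells keep degrading and releasing virus during the strip, but ten minutes is short against three hours of loading, so we'd expect a small loss. Trypsin can't reach internal p24 in intact cells, and the washes leave little to attack it after lysis. Protein normalisation largely covers any cells we lose.

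So we should get about the same as the amount really inside at three hours, perhaps slightly higher. Virus bound at 4 °C and then stripped would give us an estimate of the surface background. Our value includes endosomal virus and excludes p24 already degraded, so it measures retained uptake rather than productive entry.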